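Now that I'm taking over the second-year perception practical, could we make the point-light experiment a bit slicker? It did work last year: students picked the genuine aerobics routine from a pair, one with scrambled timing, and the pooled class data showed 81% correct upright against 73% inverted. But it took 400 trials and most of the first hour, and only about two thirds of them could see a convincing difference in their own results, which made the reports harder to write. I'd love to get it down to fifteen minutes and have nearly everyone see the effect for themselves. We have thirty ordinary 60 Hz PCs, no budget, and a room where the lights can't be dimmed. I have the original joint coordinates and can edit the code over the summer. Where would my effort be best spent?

I'd spend it on changing the task. An eight-point difference is only about two standard errors with 400 trials, so a shorter session needs a much bigger effect. My choice would be left-right discrimination of a walker in masking dots, which usually suffers badly from inversion.

1. Get a walk from the free CMU motion capture database. Show it side-on, walking on the spot, for about one second, with random starting phase and slight position jitter.
2. Build the mask from randomly placed copies of the walker's dot trajectories, half facing each way, and invert it with the walker.
3. Pilot roughly 10, 20, 40 and 80 mask dots on six to eight people in that room. Fix the level giving about 85 to 90% correct upright, aiming for 60 to 65% inverted.
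4. Give 20 practice trials, starting unmasked, then 80 per orientation in alternating blocks. At three seconds each, that takes nine minutes, and a 25-point gap would be significant for about nine students in ten.
5. Finish with an automatic plot of each student's scores and confidence intervals.

If you'd rather keep the aerobics, check the scrambling code. Shifting whole limbs in time can give little inversion cost, probably because both figures still look human. If yours does that, pilot giving each limb's three joints different offsets, reusing the same three across limbs. If joints already shift separately, or the gap stays small, pilot detection of that figure against a spatially scrambled copy in the same kind of mask.

If students vary too much for one mask level, use a staircase for each orientation. Your PCs and lighting are fine with large, high-contrast dots.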